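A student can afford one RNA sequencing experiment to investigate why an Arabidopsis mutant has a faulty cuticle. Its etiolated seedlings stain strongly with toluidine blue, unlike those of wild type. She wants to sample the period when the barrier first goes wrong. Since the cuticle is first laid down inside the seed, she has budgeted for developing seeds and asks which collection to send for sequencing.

**1. Do her data justify sequencing developing seeds?**

They do not yet. An embryo can exclude dye normally and still become a leaky seedling, possibly because elongation strains a weak cuticle. She could spend her budget on the wrong period.

**2. What should she do before choosing?**

She should stain dissected embryos that fill the seed but have not dried. Wild type only starts resisting dye around mid torpedo, so she must tag flowers, pick the age from a wild-type staining series, and confirm that the mutant has kept pace. Many intact embryos go into baskets, through 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20 for one minute, and through five tap-water washes. She then scores frequency and extent against wild type and undyed controls.

**3. How does the result guide sequencing?**

Excess staining in mutant embryos supports sampling developing seeds. If both genotypes stay pale, the period after germination is the better starting point, although this visual test cannot exclude a hidden weakness built in earlier.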